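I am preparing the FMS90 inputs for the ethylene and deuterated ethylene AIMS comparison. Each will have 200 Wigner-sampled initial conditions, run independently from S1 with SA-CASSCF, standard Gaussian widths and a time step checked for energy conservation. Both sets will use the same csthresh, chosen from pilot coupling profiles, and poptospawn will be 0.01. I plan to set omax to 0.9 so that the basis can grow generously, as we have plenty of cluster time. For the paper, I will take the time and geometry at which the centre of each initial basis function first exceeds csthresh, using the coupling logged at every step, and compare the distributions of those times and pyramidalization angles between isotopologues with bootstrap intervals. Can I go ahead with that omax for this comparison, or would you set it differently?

Your observable is fixed before omax has anything to act on. Each run begins with one basis function on S1, whose centre moves classically on that surface. Spawning is only attempted once the coupling exceeds csthresh, and omax then decides whether the proposed child overlaps too much with the existing basis to be accepted. You are recording the first threshold crossing, so the time and geometry you want have already been reached by the time that decision is made.

The usual concern with a value as high as 0.9 is that it admits nearly redundant functions. That can make the overlap matrix poorly conditioned, increase the cost and put the amplitude propagation under strain. It would deserve attention if you were reporting population decay or branching ratios. Here, though, there are no children before the event you measure, and because the initial conditions run independently, a crowded basis in one run cannot disturb another. Even numerical trouble later in a run would leave the earlier crossing in the log.

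A second possible concern is selection. If you were taking times and geometries from successful spawns, omax could change which events entered the distributions, perhaps differently for the two isotopologues. Reading the coupling at every step avoids that, since a crossing counts whether or not a child is eventually accepted. Using only the initial basis functions also means that a run with many descendants gets no extra weight, and each initial condition supplies at most one independent observation for the bootstrap.

Nor should poptospawn interfere. The initial function carries all the population until its first child exists, so it is far above 0.01 when it reaches the threshold. The crossing times do depend on csthresh, but that is part of how you have defined the event, and you are applying the same definition to both sets.

I would therefore expect the same first crossing times and pyramidalization angles with a lower omax, given the same initial conditions. I am confident of that because it follows from the order of operations in the algorithm. Go ahead with 0.9.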